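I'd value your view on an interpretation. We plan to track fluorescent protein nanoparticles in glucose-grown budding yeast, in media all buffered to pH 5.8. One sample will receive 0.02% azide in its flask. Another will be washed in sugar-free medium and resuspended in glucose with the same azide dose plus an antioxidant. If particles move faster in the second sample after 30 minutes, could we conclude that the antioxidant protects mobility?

Most people would ask whether the antioxidant shifts the medium's pH and so changes azide uptake, but your buffering covers that.

What concerns me is that the additive comes with its own preparation. A spell without nutrients can alter cells even after they are fed again. Days in low serum, for unknown reasons, can leave cancer cells barely able to form colonies in full-serum agar, distorting any drug comparison against them. Your wash could likewise shift the baseline, and the antioxidant would get the credit.

For mRNA–protein particles, washing alone reduces azide's slowing from about 60% to about 30%, perhaps because the cytosol acidifies less. I would suspect the same for nanoparticles, so you couldn't yet claim protection. Split one culture between direct and washed delivery, each with and without antioxidant, and include azide-free controls. Measure cytosolic pH alongside diffusion. Real protection should appear as less slowing with antioxidant when the delivery route is held constant.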